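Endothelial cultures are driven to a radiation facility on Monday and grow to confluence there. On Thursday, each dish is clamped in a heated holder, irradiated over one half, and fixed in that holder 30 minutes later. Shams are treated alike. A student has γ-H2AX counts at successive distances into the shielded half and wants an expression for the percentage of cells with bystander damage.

At distance x, write the positive percentage as P(x) = B(x) + S(x) − L(x). Here B is background, S is the undisturbed bystander response, and L is any loss from movement between exposure and fixation, which probably dilutes messengers relayed between cells.

The drive preceded exposure by three days, and the dishes stayed clamped while the signal spread, so L = 0. Shams measure B, including any lingering effect of travel. Therefore S(x) = P(x) − B(x), with each percentage calculated as 100 × positive nuclei / total nuclei. Ordinary sham subtraction gives the answer.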